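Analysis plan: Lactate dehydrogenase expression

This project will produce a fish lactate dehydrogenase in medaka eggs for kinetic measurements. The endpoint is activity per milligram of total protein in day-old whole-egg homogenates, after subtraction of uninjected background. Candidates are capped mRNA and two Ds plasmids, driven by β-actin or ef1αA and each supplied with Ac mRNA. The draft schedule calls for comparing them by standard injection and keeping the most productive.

No candidate will be dropped until it has been assayed after both yolk and cytoplasmic delivery. A cytoplasm-only comparison would show a near tie and miss the large yolk gain specific to ef1αA, which counts because homogenates include protein from outside the embryo.

The default production condition will be one-cell yolk injection of 2–4 nL, with ef1αA plasmid at 10 ng/µL and Ac mRNA at 100 ng/µL. We anticipate approximately 3.5 times the cytoplasmic activity and will budget 25% more eggs for mortality. Because that estimate is unconfirmed for this enzyme, we will calculate each construct's yolk-to-cytoplasm activity ratio within clutches.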